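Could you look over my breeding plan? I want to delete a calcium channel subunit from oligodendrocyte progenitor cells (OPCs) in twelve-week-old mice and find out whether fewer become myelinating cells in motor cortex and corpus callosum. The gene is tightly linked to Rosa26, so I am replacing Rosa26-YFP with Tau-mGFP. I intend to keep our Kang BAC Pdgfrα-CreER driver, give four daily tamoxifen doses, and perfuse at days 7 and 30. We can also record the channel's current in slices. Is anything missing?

Change the tracing driver before you set up cages. Your clean YFP labeling does not predict what Tau-mGFP will do. Kang mice with this reporter can show GFP throughout the CNS at both of your time points, leaving no way to pick out OPCs or their progeny. Even a single dose is unlikely to avoid it. This is thinly documented and the mechanism is unresolved, so look at pilot tissue early.

1. Bring in Rivers Pdgfrα-CreERT2 for the Tau-mGFP cross. It reaches only about half of OPCs at other loci, but should give you traceable cells. Ask where the stock originated, as the two lines are easily confused.

2. Run a small pilot at days 7 and 30, adding vehicle-only and Cre-negative mice. Stain for GFP and PDGFRα, and scale up only when you can resolve lineage cells one by one.

3. Sort green cells into three classes. Those with PDGFRα are OPCs, which this reporter does label. Those with neither PDGFRα nor internodes are premyelinating, and those bearing internodes are myelinating. For planning, expect the last class to be roughly 20% in motor cortex and 60% in callosum at day 30. Make sure OPC labeling is equally frequent in both genotypes before comparing fates.

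4. Estimate deletion from your recordings, since a green cell may retain the gene. Take the ratio of the mean current lost with Rivers to that lost with Kang, and multiply it by the fraction deleted with Kang. If only half the cells lose the channel, a real effect may look small.

5. Keep your Kang colony, free of Tau-mGFP, to confirm the answer, especially a negative one. Start 0.2 mg/mL EdU in the drinking water on day 7 and continue for about 24 days. Check that virtually every OPC is labeled, then compare densities of EdU-positive, CC1-positive oligodendrocytes. Use this colony for OPC density and survival as well.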